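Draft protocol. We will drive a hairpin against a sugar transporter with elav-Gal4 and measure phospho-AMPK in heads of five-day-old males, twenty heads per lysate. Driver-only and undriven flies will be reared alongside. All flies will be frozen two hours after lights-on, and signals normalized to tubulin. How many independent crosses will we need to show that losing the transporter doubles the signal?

Comments. Daily feeding rhythms might seem the main threat, but your fixed collection time takes care of them.

More troubling is that the controls lack the entire intervention, when only its targeting is under test. Whatever comes with merely carrying such an agent is then credited to its specific action. In luminescence assays of tagged proteins in delivery particles, even untagged particles can give light, which a buffer blank never reveals and tight replicates cannot expose.

Your two controls are buffer blanks, since neither actively expresses a hairpin. More crosses could therefore make you very confident of a doubling that owes nothing to the transporter.

Driving a hairpin in fly neurons can raise head phospho-AMPK two- to threefold even when it has no fly target, probably by engaging the RNAi machinery. The evidence is limited, so measure this before choosing a sample size.

1. Cross the same driver to a luciferase hairpin matched for vector, insertion site and background. A second transporter hairpin cannot replace it.
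2. Add two or three hairpins against genes unconnected with AMPK, and keep your existing controls.
3. Rear everything together and run a pilot on shared gels, including total AMPK.
4. Use the pilot's variation to calculate the crosses needed for the ratio of knockdown to luciferase hairpin.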